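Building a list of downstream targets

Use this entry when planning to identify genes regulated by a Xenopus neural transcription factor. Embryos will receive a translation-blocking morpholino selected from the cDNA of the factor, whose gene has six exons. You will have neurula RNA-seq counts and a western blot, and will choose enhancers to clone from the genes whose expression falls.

1. Map the oligo onto the genome before ranking genes. Internal-exon targets can cause skipping. Junction targets can cause intron retention, on slim evidence from this frog. A blot distinguishes neither from blocked translation.
2. Run RT-PCR at the sequencing dose, since this tests splicing directly. Prime in flanking exons for shorter products and across nearby introns for longer ones, adding intronic primers for long introns.
3. Include DNase treatment and a reaction without reverse transcriptase. Require enrichment over control-injected siblings, then sequence, because DNA and precursor RNA imitate retention.
4. Measure correct message against a reference, because decay can conceal abnormal transcripts. A drop alone could also mean lower expression.
5. Repeat with a non-overlapping morpholino and check close paralogues' splicing. This matters especially for your list, as translation blockers can mis-splice even unrelated Xenopus genes, so a lower count need not reflect regulation by your factor.

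If abnormal product is enriched, record the oligo as a splice blocker that may also block translation. Clone enhancers only for candidates that respond to both morpholinos.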